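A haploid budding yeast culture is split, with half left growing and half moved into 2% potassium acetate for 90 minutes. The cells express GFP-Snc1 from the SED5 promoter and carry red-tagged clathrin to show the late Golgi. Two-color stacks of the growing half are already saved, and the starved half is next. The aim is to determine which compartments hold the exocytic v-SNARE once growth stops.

The green tag is on only one of two paralogs, and it is the one that goes diffuse in acetate. The remedy follows from how spots arise.

A spot appears when tagged molecules are concentrated above their surroundings. The v-SNARE pool comprises Snc1 and Snc2, but untagged Snc2 contributes no light. Weakly expressed Snc1 lacks foci in almost all starved cells, while Snc2 remains concentrated on a remodeled trans-Golgi network. An occupied compartment therefore looks empty. To see it, put one N-terminal GFP on Snc2, using the SED5 promoter at the SNC2 locus.

A red spot likewise requires that the marker stay attached. Starvation lowers Golgi PI4P and releases clathrin, so substitute a protein embedded in the bilayer, such as Drs2-3xmCherry.

Finally, overlap is informative only if both channels contain structures. Calculate cells with foci divided by all cells for each color, and only then correlate the channels. Expect several Drs2 puncta to give way to one to three larger ones. Keep the Snc1 strain alongside, since the difference is established in only one background and medium.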